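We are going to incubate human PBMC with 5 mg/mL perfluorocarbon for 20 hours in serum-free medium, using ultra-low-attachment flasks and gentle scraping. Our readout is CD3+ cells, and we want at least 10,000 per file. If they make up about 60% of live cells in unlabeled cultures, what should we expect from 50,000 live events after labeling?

You are predicting the makeup of a treated, harvested sample from an untreated one. That fails when treatment makes the population of interest harder to collect or recognize. It can fail badly for CD11b+CD14+ monocytes, whose measured share may drop some 8- to 17-fold under these conditions while viability holds. They may stay on the plastic or internalize CD14, so people counting them should plan on 5–12% of baseline and verify recovery.

Such a shortfall requires that your target be the affected population. You are counting T cells, and lymphocyte frequencies change only modestly with this labeling procedure. The unlabeled frequency is therefore a reasonable guide.

Expect somewhere around 30,000 T cells, with ordinary donor variation, comfortably above your minimum. Keep your usual harvest and acquire the 50,000 events without applying the monocyte correction.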